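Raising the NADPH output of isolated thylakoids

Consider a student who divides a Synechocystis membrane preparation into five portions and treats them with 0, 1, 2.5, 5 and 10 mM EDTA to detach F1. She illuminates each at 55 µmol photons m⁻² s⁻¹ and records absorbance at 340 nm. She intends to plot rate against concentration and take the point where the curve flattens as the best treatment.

That reasoning assumes that EDTA changes only coupling. It also dislodges phycobilisomes, the main antennae of cyanobacteria. When light is limiting, their loss consumes much of the benefit of dissipating the proton gradient, and the curve flattens prematurely, about a third above the control. Thorough stripping followed by antenna replacement roughly doubles the rate, as a chemical uncoupler does.

The student should therefore wash all five portions twice, substituting 10 mM MgCl₂ for EDTA, and reconstitute them before comparison. One milliliter of mixture contains membranes equivalent to 5 µg chlorophyll and purified phycobilisomes providing about 18 µg phycocyanin and 9 µg allophycocyanin. It stands in darkness for 20 minutes at room temperature, after which centrifugation separates the membranes from free antennae. The phycobilisome supply is increased until more brings no benefit.

A suitable EDTA dose is one that then approaches the rate of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP. This reference matters because the expected gains rest on limited evidence. Antenna loss should count for less in saturating light, and the correction is irrelevant to plants and green algae, which have no phycobilisomes.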